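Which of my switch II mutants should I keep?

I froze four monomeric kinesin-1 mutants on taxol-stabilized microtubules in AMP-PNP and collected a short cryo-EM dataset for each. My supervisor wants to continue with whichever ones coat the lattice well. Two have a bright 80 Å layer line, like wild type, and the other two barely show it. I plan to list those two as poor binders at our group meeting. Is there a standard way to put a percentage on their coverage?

Get the percentage from motor density in real space, because your two faint mutants could be fully coated. The layer line needs heads to sit at regular positions. Its intensity goes roughly as f² × exp(−4π²σ²/80²), with f the occupancy and σ the root-mean-square axial displacement in ångströms. Letting every head wander by 15 Å costs as much signal as removing half of them. Dividing by the 40 Å line won't separate those cases.

Here is what I would do.

1. Collect bare microtubules and replicate saturated wild-type grids with the settings you used for the mutants.

2. Look through the images for a shaggy coat, which hints at floppy, attached heads. Discard damaged tubes and note how common they are.

3. Align and sum the segments, then look outside the wall against both controls. Don't pick the ones that look decorated, or you will inflate the answer.

4. Average each sum along its axis and scale to the tubulin wall, comparing like protofilament numbers and defocus. Integrate the outer density to get M, then compute C = (M − M_bare)/(M_saturated − M_bare). Make the band generous. This matters most, since wobble spreads density out and lowers both peak height and periodic contrast.

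5. Sum the power spectra separately and compare each 80 Å line with the controls.

6. Choose your cutoff from the scatter of C in the saturated replicates, and bootstrap over micrographs for error bars. Plenty of density with a faint line means disordered decoration, so keep that mutant. Only consider dropping one if density is low too.

7. Co-sediment any conflicting or borderline cases in your AMP-PNP buffer, including a tube without microtubules.

The evidence behind this is thin, so make sure C behaves on your controls, and remember that extremely mobile heads can vanish from averages too. A wobbly mutant may also give a poor map, however interesting its biology.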